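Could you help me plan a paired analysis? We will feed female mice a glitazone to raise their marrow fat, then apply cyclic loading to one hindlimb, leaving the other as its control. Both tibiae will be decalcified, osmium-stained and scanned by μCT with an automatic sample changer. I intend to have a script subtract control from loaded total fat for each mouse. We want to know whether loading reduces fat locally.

Add a visual check ahead of the script. A tibia with a ruptured proximal cortex reads low for proximal and total fat, and pairing will not cancel that. A break on the loaded side could mimic a benefit, while one on the control side could hide it. Distal fat shows no detectable loss, so matching distal stain does not validate a pair.

1. Conceal which limb is which, and view all proximal cross-sections at a contrast that reveals the cortex, regardless of storage or shipping. Record broken walls, ignoring vascular canals and sparse staining.
2. Tabulate breaks by loading, batch and handling.
3. Have the script output fat above and below the tibia-fibula junction.
4. Compare ruptured with intact bones in each region, within loading condition and batch. Keep all distal pairs if that shows no loss.
5. Report the number of pairs per region, and include an all-pairs analysis for comparison.

If every bone on one side is ruptured, leave the proximal and total question open. Otherwise, answer it from mice with two intact tibiae.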